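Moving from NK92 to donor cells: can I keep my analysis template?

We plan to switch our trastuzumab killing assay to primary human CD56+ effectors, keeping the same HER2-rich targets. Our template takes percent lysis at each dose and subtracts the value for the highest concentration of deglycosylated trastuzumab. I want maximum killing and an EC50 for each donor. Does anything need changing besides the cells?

Yes, change the background cell in your template to the lysis of effectors plus targets without antibody, measured separately for each donor.

Primary cells respond to much less trastuzumab than NK92 cells do, and deglycosylated material that appears silent with NK92 can trigger killing by primary cells at high doses. Your template uses exactly the dose where that is most likely. It would subtract any such killing from every point and make the parent look less active. The effect is known for one preparation on BT474 with cryopreserved healthy-donor cells, up to 1 µg/ml, so test your own lot as follows.

1. Obtain isolated CD56+ cells from about three donors and give them an 18-hour rest. Their lysis varies less between donors than that of whole mononuclear cells.
2. Titrate parent and deglycosylated antibody next to each other for every donor. You can use duplicates at tenfold intervals from 0.0001 to 1,000 ng/ml, or another design that reaches your highest working dose.
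3. Add the no-antibody wells, plus targets with antibody but no effectors.
4. Incubate for 2.5–3 hours with five effectors per target.
5. Subtract the no-antibody lysis from both curves, then fit the parent for its maximum and EC50.
6. Compare the deglycosylated wells with baseline. Report the lot as active if its effector-dependent lysis is higher by more than replicate scatter. Without a plateau, its EC50 is unreliable, so list its top-dose lysis.

An active result will not tell you the cause. Many weak Fc-receptor contacts acting together is one untested idea. Residual glycosylated antibody is another, and a few hundredths of a percent could in principle be enough, which a less sensitive purity test would miss.

Keep using the lot in NK92 assays where it is shown to be inactive. With donor cells, use it only at doses where it matches baseline in everyone while the parent kills, and validate something else, such as F(ab')2, for doses where it fails.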